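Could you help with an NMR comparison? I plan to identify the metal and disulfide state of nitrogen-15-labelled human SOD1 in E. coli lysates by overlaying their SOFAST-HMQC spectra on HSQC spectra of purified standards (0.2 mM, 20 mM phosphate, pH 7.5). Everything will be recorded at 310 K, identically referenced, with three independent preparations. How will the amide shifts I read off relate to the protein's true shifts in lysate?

Let's start with what sets a peak's position. Each amide's proton and nitrogen frequencies come from its chemical environment. HSQC records the nitrogen frequency through single-quantum coherence, while SOFAST-HMQC uses multiple-quantum coherence with the proton shift refocused during that period. Either way, we end up plotting the same two frequencies.

Could changing sequence still spoil a match? SOFAST usually gives somewhat broader nitrogen lines, and its selective pulses and fast recycling weight intensities differently, particularly near the edges of the excitation band. Rapid decoupling can also warm the sample slightly, but even one degree moves amide protons by only about 0.01 ppm or less. We can set that beside metal binding or disulfide formation, which move affected peaks by roughly tenths of a ppm in proton and a ppm or more in nitrogen. The sequence effects are too small to confuse those patterns, provided we match positions and don't treat relative heights across the two experiments as populations.

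Then we have lysate versus phosphate buffer. Differences in pH and salt can move some exposed amides, especially near histidines, typically by a few hundredths of a proton ppm for a modest mismatch. Those are real shifts of the protein in lysate, which the spectrum reports faithfully. With the lysate near pH 7.5, they are unlikely to imitate the coordinated changes around a metal site or the disulfide.

So the shifts we read off will be the protein's true shifts in lysate, within ordinary peak-picking precision, roughly 0.01 to 0.02 ppm for proton and 0.1 to 0.2 ppm for nitrogen. We need no correction for the pulse sequence, and can overlay the spectra directly and assign the state from several well-resolved diagnostic peaks.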